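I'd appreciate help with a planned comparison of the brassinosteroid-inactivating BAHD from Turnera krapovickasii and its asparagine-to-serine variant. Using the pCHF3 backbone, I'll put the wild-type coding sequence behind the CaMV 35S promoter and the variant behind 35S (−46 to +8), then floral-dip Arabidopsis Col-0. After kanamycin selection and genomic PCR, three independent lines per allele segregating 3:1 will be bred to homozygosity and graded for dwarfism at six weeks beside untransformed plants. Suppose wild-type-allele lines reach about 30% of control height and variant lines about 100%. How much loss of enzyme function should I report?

Your constructs differ in promoter as well as coding sequence. The −46 to +8 fragment is the minimal 35S promoter, which retains the TATA box but lacks the upstream enhancers and drives very little transcription alone. Dwarfism depends on making enough enzyme to deplete brassinosteroids, so even a fully active enzyme would be expected to leave plants at about normal height behind that fragment.

Kanamycin resistance, genomic PCR and 3:1 segregation establish that the T-DNA is present at a single locus, but say nothing about BAHD expression. Three independent lines don't help, because all share the weak promoter.

Reclone the variant behind the same full 35S promoter as the wild type, then compare heights among lines with similar transcript levels by RT-qPCR, ideally checking protein with an identical tag. Normal height at matched expression would support loss of function, although putting a percentage on it would need an enzyme assay.

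You should report no estimate of functional loss from this design, since 30% versus 100% height is expected even if the substitution is harmless.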